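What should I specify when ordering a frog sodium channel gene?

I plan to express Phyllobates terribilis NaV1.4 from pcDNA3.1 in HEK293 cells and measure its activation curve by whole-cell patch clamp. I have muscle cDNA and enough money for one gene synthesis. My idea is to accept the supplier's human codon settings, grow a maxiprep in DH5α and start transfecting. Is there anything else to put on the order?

Hold off on those settings. This gene recombines in E. coli when carried in pcDNA3.1, and it still does after commercial human codon optimization, so you could spend your only synthesis on an unstable construct. A version recoded to differ as much as possible from the native DNA is stable and makes functional channels. The reason is unsettled.

First sequence PCR products directly from your cDNA, which gives you a reference that bacteria cannot have altered. Clone the native gene and grow about ten colonies both in your usual way and in a strain for unstable DNA at 30 °C, alongside a stable plasmid with the same backbone. Regrow at preparation scale, digest, and fully sequence those with the expected bands.

If either condition preserves the gene, use it and verify your preparations. If the control also rearranges, fix your strain or handling. If only the frog construct fails both ways, change as many bases as you can, confirm that the protein is identical, and order that sequence with automatic optimization switched off. Repeat the clone check before you patch.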